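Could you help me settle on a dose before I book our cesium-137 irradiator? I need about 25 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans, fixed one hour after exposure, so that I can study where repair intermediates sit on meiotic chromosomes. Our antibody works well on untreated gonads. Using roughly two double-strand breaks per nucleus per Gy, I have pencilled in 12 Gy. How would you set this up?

Plan on about 30 Gy. Your calculation assumes one focus per predicted break, but these nuclei gain only about 0.7 foci per Gy, roughly a third of the standard break yield. At 12 Gy you would reach only half your target. The reason for the gap is unresolved, so report foci without calling them breaks.

Use dose in Gy ≈ (target foci − 5) / 0.7, where the target includes endogenous foci. This applies from about 10 to 30 Gy and gives you 29 Gy.

Results from other laboratories are mixed, so check it with a pilot at 0, 10, 20, 30 and 45 Gy. Irradiate 22 to 24 hours after L4, fix an hour later, and score at least six gonads per dose across two biological replicates. Count non-apoptotic mid-pachytene nuclei in deconvolved stacks with 0.2 micrometer steps. Interpolate your dose, then confirm it in a fresh batch.

Because you care about position, try to stay at or below 30 Gy. By 60 Gy, foci lose their normal preference for the outer thirds of chromosomes.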